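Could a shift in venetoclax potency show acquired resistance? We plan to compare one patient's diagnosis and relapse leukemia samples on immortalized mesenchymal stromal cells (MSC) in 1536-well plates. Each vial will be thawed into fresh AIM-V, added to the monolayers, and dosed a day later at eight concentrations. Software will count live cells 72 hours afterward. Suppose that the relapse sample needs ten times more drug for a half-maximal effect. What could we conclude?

Best answer: Your comparison assumes that a supporting cell layer survives two separate additions of cells in new medium equally well. Layers can come loose after such an addition, unpredictably and by an unknown mechanism. When that happens in only one arm, a difference in countability can pass for a difference in biology.

Either of your samples could lift the MSC into mixed clumps, and even aliquots from one patient can behave differently. The fitted potency could then be wrong in either direction, so you might report resistance that isn't there. Look in the vehicle wells for holes, low MSC counts and scattered replicates. Only with both layers intact would a repeatable shift support reduced sensitivity at relapse.

Because leukemia cells in fresh serum-free medium can detach stroma, suspend both samples in MSC-conditioned medium instead. It seems to reduce detachment without evidently altering drug responses. Rinse separate MSC dishes at 70% confluence, leave AIM-V on them for three days, and centrifuge it on thawing day. Use it at once, undiluted, adding 5,000 leukemia cells in 2 µL to 900 MSC in their existing 4 µL. Some failures remain, so repeat any screen with strong detachment before comparing curves.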